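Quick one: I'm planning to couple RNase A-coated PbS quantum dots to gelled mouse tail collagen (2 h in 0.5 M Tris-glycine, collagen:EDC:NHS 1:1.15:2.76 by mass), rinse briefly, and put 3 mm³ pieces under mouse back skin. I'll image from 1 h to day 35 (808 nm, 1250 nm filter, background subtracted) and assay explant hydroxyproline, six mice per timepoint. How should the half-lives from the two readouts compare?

The comparison depends on the dots staying attached until the collagen around them is digested, and your buffer works against that. Tris and glycine both carry primary amines, and glycine also has a carboxyl group that consumes EDC. At 0.5 M they will vastly outnumber the reactive groups on collagen and RNase A, so you are effectively coupling in a quenching solution.

Most dots left after a brief rinse will therefore be adsorbed or trapped in the gel. The implants may look bright at 1 h, but dots can then diffuse away while the collagen is still intact. Background subtraction and six mice per timepoint won't correct that bias.

Activate the collagen in MES at about pH 5.5–6, couple in phosphate or HEPES near pH 7.4, and save the Tris-glycine for quenching. Wash until the washes stop fluorescing, and check retention in serum at 37°C against a no-EDC control.

As written, expect the fluorescence half-life to be shorter than the hydroxyproline half-life, possibly much shorter, because it will largely report label washout.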